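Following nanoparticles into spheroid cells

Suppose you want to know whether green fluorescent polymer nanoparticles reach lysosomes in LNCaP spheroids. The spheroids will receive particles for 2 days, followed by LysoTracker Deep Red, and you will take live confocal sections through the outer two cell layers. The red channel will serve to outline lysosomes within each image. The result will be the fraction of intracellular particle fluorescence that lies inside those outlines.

Ordinary colocalization analysis suits this question. Deep Red needs more careful reading when its intensity is compared across drug doses. In LNCaP spheroids treated for 2 days, total fluorescence falls with dose and usually follows ATP, although many people expect a LysoTracker to brighten with cell damage. That total can serve as a viability proxy after a check against ATP in the same wells. Here, however, the dye only shows where lysosomes are. No conclusion rests on how bright a spheroid is, so an ATP plate would add nothing.

1. Prepare unstained, particle-only and dye-only spheroids to measure background and bleed-through.
2. Acquire the two channels sequentially by line, avoiding saturation, so that lysosomes have little time to move between them.
3. Subtract background and outline the cells of the outer two layers.
4. Segment the red puncta to make a lysosome mask.
5. Divide the particle fluorescence inside the mask by the particle fluorescence inside the cells.

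Repeat this across several spheroids, and report the fraction in dye-positive acidic compartments as planned.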